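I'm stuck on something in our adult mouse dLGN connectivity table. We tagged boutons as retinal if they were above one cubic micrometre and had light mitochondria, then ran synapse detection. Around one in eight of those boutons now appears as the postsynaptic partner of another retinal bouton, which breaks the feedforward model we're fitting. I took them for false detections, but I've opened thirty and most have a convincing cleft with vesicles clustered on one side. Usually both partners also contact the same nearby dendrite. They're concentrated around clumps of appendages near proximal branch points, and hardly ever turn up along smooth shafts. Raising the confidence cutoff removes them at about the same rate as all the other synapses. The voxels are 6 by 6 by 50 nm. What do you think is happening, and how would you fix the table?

The postsynaptic "retinal boutons" are most likely interneuron dendritic terminals (F2 profiles), which contain vesicles and can be large with pale mitochondria. Your arrangement is the classic triad: a retinal bouton contacts an F2 profile, and both contact the same relay dendrite.

- Trace your thirty recipients back. F2 profiles should join interneuron dendrites, though 50 nm sections can lose their thin necks.
- Where tracing fails, treat boutons that both make and receive synapses as F2. Sparser, pleomorphic vesicles and symmetric outputs help if resolvable. Mitochondrial shade separates them in some preparations only, so test it blind on confirmed interneuron terminals.
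- If confirmed, recheck all tagged boutons for inputs and parent processes, since some F2 profiles will have no detected input. Mark unclear cases unresolved, and drop the size threshold, which excludes small retinal boutons.

Keep the synapses and your original confidence cutoff. Relabel these contacts as retinal input to interneurons, and the F2 outputs as inhibitory. Those outputs currently inflate retinal drive, so refit with feedforward inhibition included.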